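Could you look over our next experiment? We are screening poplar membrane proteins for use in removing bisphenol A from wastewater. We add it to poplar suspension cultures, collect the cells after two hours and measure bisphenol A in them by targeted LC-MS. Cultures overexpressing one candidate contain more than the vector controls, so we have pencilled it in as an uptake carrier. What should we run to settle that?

Make the next run a full accounting of the dose. Plant cells readily attach sugars to bisphenol A, and your targeted method misses those products. Your cultures could contain more free compound yet much less in total, in which case the candidate may be an exporter. How often this reversal occurs is unknown, so test it directly.

First, scan dosed and undosed controls for derivatives, including additions of 162.053 Da for each hexose. Next, dose equally dense, identically treated cultures, filter them, and freeze the filtrate as well as the cells. Measure the parent and its conjugates in each. If you lack glycoside standards, measure before and after β-glucosidase, confirming that the conjugate peaks disappear completely.

For each flask, divide the moles of all forms in the cells by the moles of all forms in cells plus filtrate. Also compare that denominator with the dose, because uneven losses can resemble transport. Keep the uptake label if the cells' share exceeds the control's and the filtrate is depleted. A smaller share with a richer filtrate points to export.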